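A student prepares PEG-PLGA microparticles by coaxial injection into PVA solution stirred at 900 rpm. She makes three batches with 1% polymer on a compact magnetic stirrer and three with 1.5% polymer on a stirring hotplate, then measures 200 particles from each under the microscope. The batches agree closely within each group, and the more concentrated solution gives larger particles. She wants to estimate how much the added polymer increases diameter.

Most people would first divide one group's mean by the other's. To see what that ratio contains, follow how a particle forms. Its parent droplet is broken off by agitation, which can depend on motor, magnetic coupling and plate design as well as the setting. For one batch, write:

log(mean diameter) = baseline + F + S + error,

where F belongs to the formulation and S to the stirrer. Subtracting her group averages gives:

observed difference = ΔF + ΔS + averaged error.

Replication shrinks only the last term. Matching rpm does not make ΔS zero, and a 1/rpm calculation cannot bound it, because delivered agitation was never measured. The stirrer alone can shift diameter by about a third, although evidence is too sparse to predict any particular pair.

To cancel S, she must subtract within one stirrer. At minimum, she should repeat one concentration on the other plate, keeping vessel, bar and needle fixed. Better, she should complete all four combinations with three batches each and fit formulation + stirrer + interaction, reporting separate effects if they differ. Until then, her report must say that both factors changed.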